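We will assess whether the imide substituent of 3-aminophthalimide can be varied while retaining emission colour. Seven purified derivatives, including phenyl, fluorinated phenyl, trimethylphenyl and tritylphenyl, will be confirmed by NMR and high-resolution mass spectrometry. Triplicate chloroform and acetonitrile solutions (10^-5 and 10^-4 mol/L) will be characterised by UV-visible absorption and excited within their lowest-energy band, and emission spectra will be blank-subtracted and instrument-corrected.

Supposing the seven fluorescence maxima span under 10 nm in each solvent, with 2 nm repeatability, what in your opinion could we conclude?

The emission of 3-aminophthalimide comes from charge transfer between the amino group and the carbonyl-bearing ring system. The imide nitrogen contributes little to the orbitals involved, and an aryl group attached there twists out of plane between the two carbonyls. Weak effects on colour are therefore chemically reasonable, even when the substituent's bulk and electron demand change considerably.

One way to get falsely matching spectra would be a shared fluorescent impurity, such as a residual aminophthalic precursor. To dominate at a level that NMR would miss, however, it would need the intended compounds to be almost dark. This core is normally a good emitter, and the groups you name are not strong electron-transfer quenchers. With purified compounds excited in their own lowest-energy bands, that explanation is unlikely.

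Inner filtering or aggregation could also distort the maxima. At 10^-4 mol/L, I would roughly estimate an absorbance of 0.5 in a 1 cm cell, which reduces intensity, but the large Stokes shift leaves little reabsorption to move the peak. At 10^-5 mol/L, both effects should be minor in these solvents, and agreement between your two concentrations would dispose of the concern.

You could conclude that the imide substituent can be varied across these seven derivatives while essentially retaining emission colour in chloroform and acetonitrile. With 2 nm repeatability, differences approaching 10 nm may be real, but they are small against bands roughly 60–80 nm wide and amount to a slight change in shade, given similar band shapes. The whole series may still shift between solvents, so state the result for each solvent. It does not establish equal brightness or solid-state colour, but it does support using the imide position to modify the molecule while keeping its solution colour.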